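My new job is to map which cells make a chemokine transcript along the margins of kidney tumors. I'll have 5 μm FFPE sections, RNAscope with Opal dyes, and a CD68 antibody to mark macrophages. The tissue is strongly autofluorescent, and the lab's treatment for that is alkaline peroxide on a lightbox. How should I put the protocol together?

I have to fit one destructive step into a chain of labeling steps. My instinct is to get it over with first, but that assumes it would erase whatever I had built. Detection often needs only a small surviving structure. Membrane vesicles treated with Tween-20 still register in assays for two surface proteins, probably because their fragments carry both.

Could the amplification trees on my transcripts also stay detectable? Vesicles can't tell me, but the little evidence from kidney tumors says that they survive well enough for counting. It also says that bleaching before hybridization impairs staining, probably because alkali attacks the RNA. My instinct would drop weakly expressing cells from the map. Bleaching last would endanger the dyes.

So I'll hybridize, complete AMP1–3, and bleach before any HRP reagent or fluorophore goes on. After a PBS rinse, the slides get 30 minutes on the white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. I'll rinse well in sterile deionized water and wash buffer, develop the RNA signal, then stain CD68. I'll pilot this with PPIB and dapB against unbleached sections, shortening the bleach if positive counts drop.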